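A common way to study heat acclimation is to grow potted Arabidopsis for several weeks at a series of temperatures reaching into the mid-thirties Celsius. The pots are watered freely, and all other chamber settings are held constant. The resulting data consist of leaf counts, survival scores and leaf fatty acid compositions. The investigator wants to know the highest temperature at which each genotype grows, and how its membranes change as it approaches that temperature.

Each leaf count records growth, and growth requires water uptake to keep pace with loss. Loss is driven by the difference in vapor pressure between the moist leaf interior and the surrounding air.

At T °C, saturated air has a vapor pressure of 0.6108 × exp[17.27T/(T + 237.3)] kPa. Air at relative humidity RH holds RH/100 of that amount, leaving a deficit of:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

At a constant 60%, the deficit is 1.1 kPa at 22°C but 2.4 kPa at 36°C. The temperature series is therefore also a dryness series. Watering cannot guarantee that roots meet this demand, and evaporative cooling depends on that same supply. Growth may stop perhaps 4°C below the real limit.

Now solve for humidity. Saturation at 36°C is about 5.9 kPa, so a deficit of 1.2 kPa requires RH = 100 × (1 − 1.2/5.9), or about 80%. In such air, Arabidopsis can grow for about a month at 36°C, although seed production requires staying below about 34°C.

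The procedure follows from this:

1. For treatments above about 32°C, verify at least 80% humidity at plant height while hot. Add a humidifier or vented covers if necessary, and recheck temperature.
2. Raise seedlings for seven days at 17°C under continuous light at 120–150 µmol m⁻² s⁻¹.
3. Transfer them, sustain the humidity, and give controls a similar deficit.
4. Track leaf production. Wherever it fails, vary humidity at that temperature before assigning a limit.
5. Sample expanded leaves at 25–30 days, allowing time for acclimation.
6. Quantify fatty acid methyl esters by gas chromatography. The double bond index, Σ(mol% × number of double bonds)/100, should fall in wild type from roughly 2.4 at 17°C to 1.5 at 36°C.

The water stress mechanism is inferred, and the threshold has only one laboratory's experience behind it. Test 80% as a starting minimum in your own chamber, and report humidity with each temperature limit.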